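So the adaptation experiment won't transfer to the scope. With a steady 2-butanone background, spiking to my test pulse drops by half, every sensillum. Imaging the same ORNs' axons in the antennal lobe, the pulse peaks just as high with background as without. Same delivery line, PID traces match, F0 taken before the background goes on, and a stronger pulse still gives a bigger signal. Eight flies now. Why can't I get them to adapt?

They are adapting, as your spikes show. In fly ORNs, a background odor can cut firing to a pulse while terminal calcium peaks just as high, so both measurements are probably right. Your stronger pulse also argues against saturation. Keep spikes as your measure of receptor adaptation.

- Check that you're comparing like with like. With F0 taken before the background, your peak includes any sustained background signal. Subtract the plateau just before the pulse, treat the spike rates identically, and report both peaks and increments.

- The terminals may be compensating, perhaps through their own calcium regulation or reduced presynaptic inhibition. Repeat with 25 to 50 µM CGP54626 to block GABA-B receptors, and see whether the drop appears.

- GCaMP also smooths brief firing peaks, so recount spikes over the whole pulse, though smoothing alone is unlikely to explain this.

If the difference survives, treat it as real, and image projection neurons to see whether adaptation shows up after the synapse.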